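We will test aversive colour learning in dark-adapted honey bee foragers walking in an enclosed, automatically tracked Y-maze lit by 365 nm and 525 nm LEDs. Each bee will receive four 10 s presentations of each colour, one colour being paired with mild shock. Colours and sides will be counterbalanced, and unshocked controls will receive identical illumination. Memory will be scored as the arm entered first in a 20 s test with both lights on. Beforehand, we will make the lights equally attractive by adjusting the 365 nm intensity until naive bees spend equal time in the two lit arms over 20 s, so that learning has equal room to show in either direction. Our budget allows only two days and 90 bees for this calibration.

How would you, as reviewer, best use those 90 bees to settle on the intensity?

The calibration assumes that turning up the 365 nm light will steadily increase the time bees spend in that arm. Dark-adapted bees are very sensitive to ultraviolet, so attraction may level off at modest output, and a bright arm may draw a bee in and then lose her as she adapts or turns away. Equal time could therefore occur at two intensities, or across a broad plateau. Adjusting up or down after each few bees could settle on the wrong setting, or simply follow noise.

This matters because memory is scored by first entry. At a bright setting, nearly every bee might enter the ultraviolet arm first and still divide her 20 s evenly. The lights would appear matched, yet learning to avoid green would have almost no room to show. I cannot say whether attraction reverses within the range of these LEDs, but I am confident that equal time does not guarantee equal first choices. Counterbalancing deals with side bias, and the unshocked controls account for light exposure, but neither restores room lost to a lopsided baseline.

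The tracker already records first entry, so using it costs nothing. The difficulty is that each bee supplies only one binary choice, and repeated testing would alter her adaptation. Ninety bees can locate a workable balance, but cannot resolve small differences between neighbouring settings.

I would use 50 bees on the first day, ten at each of five ultraviolet intensities spaced logarithmically over about a hundredfold range and reaching well into the dim end, with green fixed and with sides and testing order balanced. Each bee should first receive the unshocked presentation sequence, since the real test follows 80 s of illumination. The applicants should plot first entry against intensity and estimate the lowest setting at which ultraviolet choices rise through one half. The remaining 40 bees should be tested at that setting on the second day, which will estimate the preference to within about 15 percentage points. They should adopt it if the split is near even, and otherwise shift it along the rising part of the curve fitted to both days.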